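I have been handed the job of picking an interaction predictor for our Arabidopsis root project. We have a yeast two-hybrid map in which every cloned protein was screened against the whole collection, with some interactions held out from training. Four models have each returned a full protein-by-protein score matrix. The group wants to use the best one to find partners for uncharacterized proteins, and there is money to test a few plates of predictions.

Full matrices include each protein paired with itself. Homodimers can be tens of times denser than other interactions, so a model could win on overall precision while finding almost no partners. Retesting would flatter it too, since real homodimers confirm.

I'll get our own base rates first: S/N for S self-interactions among N proteins, and E/[N(N−1)/2] for E interactions between different proteins. Then I'll count self-pairs in each model's top 500 and among its held-out hits.

The deciding comparison comes next. I'll remove the diagonal and training pairs from all candidates, drop homodimers from the held-out positives, take a fresh top 500, and recompute precision and area under the precision-recall curve. Ranking by the product of the two proteins' training degrees will show whether simply choosing hubs does as well.

Self-pairs get their own evaluation, against random and degree-ranked self-pairs.

The plates should be filled from the masked lists, alongside positive and random reference pairs. I'll recommend a model for partner finding only if its lead survives off the diagonal.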